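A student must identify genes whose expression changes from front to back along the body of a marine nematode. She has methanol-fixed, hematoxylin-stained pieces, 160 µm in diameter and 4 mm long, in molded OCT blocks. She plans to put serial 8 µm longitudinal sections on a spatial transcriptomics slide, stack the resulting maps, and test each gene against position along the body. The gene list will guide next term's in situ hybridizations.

**1. What would a hastily produced gene list get wrong?**

It could report differences between tissue layers as gradients along the body. If a piece froze at a slant, one section may pass through body wall at the front and intestine farther back. Muscle genes then look anterior and gut genes posterior. Stacking could recover the anatomy in principle, but short, shifting profiles are hard to register, and any tissue discarded during trimming comes from one end.

**2. Why is aligning the block with the blade insufficient?**

That aligns the outside of the OCT, while the worm keeps whatever slope or bend it had on freezing. A straight piece gives roughly (d − L tan θ)/t complete profiles, where d is diameter, L is length, θ is tilt and t is section thickness. She can expect 20 from a level piece, about 11 at 1°, and none at 2.3°.

**3. What should she do to get a series that supports her test?**

She should re-embed the worm directly on the cutting plane. First she freezes blank OCT on the chuck and shaves it to a complete flat face bigger than the piece. She fixes the head angle, marks the chuck's orientation, and preserves both.

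Next she digs out the stained piece while keeping it cold, clearing away the old OCT so that nothing lifts either end. She rests its full length on the shaved face, letting any bow soften barely enough to drop. She adds a little chilled OCT and freezes it promptly without thawing the base.

Finally, she retracts the head, remounts at the mark, allows the temperature to equalize, and collects at 8 µm from the earliest tissue, keeping neighboring sections' OCT from overlapping. The two ends should emerge only a few sections apart.

RNA preservation after this handling has little testing behind it, so she should first compare integrity numbers from spare pieces prepared each way.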